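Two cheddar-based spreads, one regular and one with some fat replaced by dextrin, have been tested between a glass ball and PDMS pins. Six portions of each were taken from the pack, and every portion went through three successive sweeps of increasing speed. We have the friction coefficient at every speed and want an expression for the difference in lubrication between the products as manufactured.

At a given speed, write mean friction on sweep k as μₖ = M − Fₖ. Here M belongs to the intact spread, and Fₖ is the reduction attributed, tentatively, to fat smeared out by sliding.

Subtracting one product from the other gives Δμₖ = ΔM − ΔFₖ. Because F depends on formulation, it neither cancels nor averages away. It is smallest on sweep one, so estimate ΔM by Δμ₁, using each product's six first sweeps.

Average each later sweep separately. Then (μ₁ − μ₃)/μ₁, evaluated with peak values, gauges instability under shear, provided a plain oil control shows no similar drift.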